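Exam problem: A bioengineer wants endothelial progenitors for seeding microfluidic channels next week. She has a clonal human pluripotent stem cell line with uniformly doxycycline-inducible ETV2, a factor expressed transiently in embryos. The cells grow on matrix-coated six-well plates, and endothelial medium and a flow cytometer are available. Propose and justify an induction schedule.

Model answer: Patchy transgene expression would ordinarily be the first concern, but this clone induces uniformly. A subtler issue is that the usual method, leaving doxycycline in the medium, prolongs a naturally short signal, and too much input can reduce output. Excess lysine hydrochloride, for example, slows color formation when quenching the cross-linker glutaraldehyde, probably through added salt.

Such a reversal requires a system in which the planned exposure is already excessive. Zebrafish embryos are one, since four Etv2 pulses 12 hours apart abolish the ectopic reporter response to a single pulse. These, however, are cultured human pluripotent cells, which are known to activate endothelial genes while ETV2 stays on. Three uninterrupted days can convert the large majority.

She should therefore induce continuously for three days, including doxycycline at each medium change, then check endothelial markers by flow cytometry as usual and seed her channels.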